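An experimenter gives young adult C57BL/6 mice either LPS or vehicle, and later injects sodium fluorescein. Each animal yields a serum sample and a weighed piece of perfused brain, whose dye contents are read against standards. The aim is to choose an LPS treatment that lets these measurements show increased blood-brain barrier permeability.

Each data point arises when a mouse survives to sampling and dye crosses from its blood into its brain. Brain content depends on circulating dye, so define uptake as U = (dye per gram of brain)/(dye per microliter of serum), corrected for dilutions.

A useful treatment must raise U above control values while preserving survival. For one injection, let L be the lowest dose giving clear leak and D the lowest causing deaths. We need L ≤ dose < D.

With evening dosing, 3 mg/kg can fall below L while 5 mg/kg already reaches D. The interval may therefore be narrow or empty, and escalation cannot widen it.

We must change another variable, the number of injections. Give 2 mg/kg intraperitoneally one hour after lights-off on two successive days, under a 12-hour light/dark cycle, and measure U 24 hours after the last. Expect reproducible leak with minimal mortality.

This final step is empirical, its mechanism is untested, and agreement among laboratories is uneven. Test both requirements in a small cohort with time-matched controls.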